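Skimming platelet images, I would have taken normal shape to mean normal strength. In fact, mild myosin inhibition removes much of the pulling force while barely altering the outline, probably because assembling the cytoskeleton takes little motor activity.

My other reading concerns immune proteins gathering on parasite vacuoles. A kinase can deplete them while the vacuoles still count as positive, and heavy interferon stimulation masks its effect, possibly by supplying excess target. Both scores stop distinguishing well below full function.

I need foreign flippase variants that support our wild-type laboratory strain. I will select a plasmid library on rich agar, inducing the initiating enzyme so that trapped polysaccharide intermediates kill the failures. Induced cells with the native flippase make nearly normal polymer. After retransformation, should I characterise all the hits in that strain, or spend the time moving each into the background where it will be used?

My evidence would be a yes-or-no outcome, which a feeble protein can deliver. Colonies could flatter flipping as outlines flatter force, and induction may set an easy bar, as heavy interferon does. I could spend months on useless variants.

I'll move them. Rescue under induced initiation often disappears at native expression, possibly because hits sit just above the survival threshold. I can't estimate their extra load from a yield gap measured with the native flippase. Each variant goes into the native locus, with native initiation and an induced backup flippase. I'll compare dilutions with and without inducer, then delete the backup from those that grow and check for polymer.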